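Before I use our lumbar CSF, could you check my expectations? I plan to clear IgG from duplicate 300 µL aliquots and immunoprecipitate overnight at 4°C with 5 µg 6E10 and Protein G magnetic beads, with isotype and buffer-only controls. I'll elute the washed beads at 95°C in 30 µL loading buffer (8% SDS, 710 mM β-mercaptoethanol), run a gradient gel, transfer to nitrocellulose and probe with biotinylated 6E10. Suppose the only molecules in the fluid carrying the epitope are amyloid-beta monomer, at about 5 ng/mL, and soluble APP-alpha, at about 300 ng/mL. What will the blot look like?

Each aliquot starts with about 1.5 ng of amyloid-beta, roughly 0.3 pmol, and 90 ng of soluble APP-alpha, roughly 1 pmol. Overnight, these molecules meet about 33 pmol of antibody, so there is ample capacity for both. The peptide sits in the cold at around 1 nM, is captured, and stays tethered through the washes. That gives it little opportunity to aggregate.

Its most abrupt change comes at elution, and SDS can promote amyloid-beta assemblies that run as dimers to tetramers. However, that mainly concerns micromolar peptide, especially Aβ42, often at low detergent concentrations. Even with complete recovery, yours reaches only about 11 nM, and most CSF amyloid-beta is the less aggregation-prone Aβ40. Released into hot 8% SDS, each molecule finds micelles in enormous excess over other peptides. Stacking concentrates it briefly, but it remains surrounded by detergent. A visible extra band would require a substantial share of this tiny load to associate, which is unlikely.

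The same heating releases antibody chains and possibly some Protein G. Streptavidin detection largely avoids the usual heavy- and light-chain bands, although shed Protein G could bind your probe. Any such bead-derived signal should also appear in your controls.

The last risk is losing the small peptide at transfer, since it can run through nitrocellulose or be poorly detected once bound. At around a nanogram, this could noticeably weaken its band. Use a 0.2 µm membrane, avoid prolonged transfer, and briefly boil the membrane in PBS before blocking.

You should see two specific bands in both duplicates: monomer at about 4 kDa and a stronger, possibly broad or doubled APP-alpha band at roughly 100 kDa. Each molecule carries one epitope, so the input signal ratio is roughly threefold, despite the sixtyfold mass difference, with transfer efficiency modifying it. I would expect no oligomer ladder, and neither band in the controls.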